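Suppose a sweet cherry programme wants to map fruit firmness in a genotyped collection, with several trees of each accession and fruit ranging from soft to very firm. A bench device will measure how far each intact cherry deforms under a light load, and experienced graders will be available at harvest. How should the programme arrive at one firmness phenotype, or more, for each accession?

Every firmness value combines a genotypic contribution with a residual, in proportions that depend on how it was measured. Call their variances Vg and Ve. Averaging r replicates reduces the residual variance to Ve/r, so the genotypic share of variance among means is H² = Vg/(Vg + Ve/r).

Two measurements can correlate while having very different shares. Agreement therefore cannot choose between them. Nor does H² show how well markers predict a trait, which needs its own test.

In strawberry families of wide-ranging firmness, hand scores expose associations that correlated compression readings miss. The cause is unknown, and cherries need their own check.

It follows that the same cherries should be measured both ways. Take device readings first, then have trained graders score skin and flesh separately on nine-point scales. Obtain accession means from mixed models, testing date, grader and block. Compare H², then correlate genomic predictions with withheld means over 100 random 80:20 splits. Lead with the two scores unless the device matches them on both counts.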